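When two routes lead to one outcome, removing either may change surprisingly little.

In Arabidopsis, a silencing RNA made in veins bleaches the surrounding leaf, apparently reporting movement from cell to cell. Yet mutants with real defects in that movement still bleach, probably because the RNA also travels in sap and through a less affected class of channels.

A plant immune receptor recognises a pathogen protein through one small domain. Delete that domain, and the two proteins can still be recovered together from an extract, because the rest of the receptor supports an association. Both assays record that something happened, without revealing how.

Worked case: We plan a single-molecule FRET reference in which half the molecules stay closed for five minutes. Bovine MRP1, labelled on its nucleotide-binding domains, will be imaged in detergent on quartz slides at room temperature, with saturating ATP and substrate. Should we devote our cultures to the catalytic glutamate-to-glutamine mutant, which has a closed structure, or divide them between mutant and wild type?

The first option relies on a single block, so any alternative path could keep the outcome going. The mutation corresponds to the damaged channels or deleted domain, and reopening to the pale leaf or persistent association. The alternative path is reversal of closure without hydrolysis.

Its speed cannot be deduced from a structure, which shows abundance only. Mutant TmrAB has a closed half-life of about 24 minutes, but mutant MRP1 reopens after about 30 seconds, no later than wild type. Roughly one molecule in twenty thousand to one in ten thousand would last five minutes.

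Divide the cultures, since active wild type offers a second candidate trap. Compare the mutant, wild type with 1 mM orthovanadate, and untrapped wild type, all with 5 mM Mg-ATP and substrate. Reduce illumination until the dyes can report five minutes. Measure closed occupancy, since vanadate leaves some transporters largely open, and dwell time, corrected by 1/τ_closed = 1/τ_observed − k_bleach. Accept either trap only if τ_closed exceeds about 430 seconds.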